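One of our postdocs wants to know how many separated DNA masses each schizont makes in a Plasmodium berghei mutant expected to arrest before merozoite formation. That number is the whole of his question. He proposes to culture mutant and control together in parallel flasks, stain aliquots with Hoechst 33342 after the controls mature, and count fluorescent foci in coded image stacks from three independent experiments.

Counting Hoechst foci is the standard approach, and its weakness appears when the total is presented as a number of nuclei. Arrested rodent malaria schizonts can display many foci yet few nuclei on a Giemsa smear, probably because chromosome sets have moved apart within nuclei that remain undivided. A study of the final nuclear division would therefore need both counts and, where they disagreed, a view of the envelope.

This proposal asks only for the number of separated DNA masses. Two distinct masses count as two whether one envelope surrounds them both or each has its own. Hoechst foci are thus the very quantity he wants, and neither Giemsa smears nor electron microscopy is needed to interpret them.

He can stain with 1 µg/ml Hoechst 33342 in PBS for ten minutes at 37°C, keep the imaging settings constant, and score about 100 schizonts per line in each experiment. The plan is approved as proposed, with the mutant and control distributions reported as Hoechst foci per schizont.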